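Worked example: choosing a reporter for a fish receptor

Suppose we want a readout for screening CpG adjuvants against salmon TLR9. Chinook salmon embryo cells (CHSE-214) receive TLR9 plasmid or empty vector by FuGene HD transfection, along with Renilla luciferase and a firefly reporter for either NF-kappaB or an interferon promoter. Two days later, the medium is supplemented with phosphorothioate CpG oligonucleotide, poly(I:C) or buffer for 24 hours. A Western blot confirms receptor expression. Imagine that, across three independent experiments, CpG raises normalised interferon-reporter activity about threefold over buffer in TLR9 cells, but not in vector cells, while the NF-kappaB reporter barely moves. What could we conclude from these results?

Firefly luciferase reports promoter activity, while Renilla corrects for transfection efficiency and cell number. Leftover FuGene could conceivably carry CpG to cytosolic DNA sensors, but vector cells had the same reagent and did not respond, so that route alone cannot explain the signal. The reproducible threefold rise therefore shows that salmon TLR9 makes these cells respond to this oligonucleotide by activating the interferon promoter. The nearly flat NF-kappaB result describes this cell line and time point, and does not rule out that pathway in salmon immune cells. We should screen with the interferon reporter, comparing each candidate with buffer in both TLR9 and vector cells.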